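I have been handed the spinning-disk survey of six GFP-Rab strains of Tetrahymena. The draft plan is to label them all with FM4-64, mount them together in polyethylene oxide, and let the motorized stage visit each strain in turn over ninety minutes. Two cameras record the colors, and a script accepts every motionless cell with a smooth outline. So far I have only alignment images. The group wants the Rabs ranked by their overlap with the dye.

My main worry is that the last strain waits longest under glass. Mounted Tetrahymena can develop apparent multivesicular phagosomes that take up FM4-64, increasingly with time and especially in PEO. The script would accept those cells, so my ranking could partly reflect stage order. I need staggered mounts and a look inside every cell.

Bodies without GFP that hold a fraction f of the measured dye would multiply its overlap score by 1 − f. Green fluorescence in them could raise it instead. The artifact has only been described qualitatively, so I cannot assume a correction.

1. I will use the weakest induction that shows a pattern, and reduce food vacuole autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA.

2. Taking one strain at a time, I will label for five minutes with 5 µM FM4-64, pellet, resuspend, and mix 1:1 with 6% PEO (900 kDa) just before mounting.

3. On a pilot slide, I will watch for phagosome-sized, dye-positive bodies enclosing smaller vesicles. Ordinary food vacuoles and posterior endosome clumps do not count. From this I will fix my rejection rule and maximum slide age.

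4. I will keep stage runs short and remount often. Endosomal Rabs show colocalization within ten minutes anyway.

5. Most importantly, I will inspect each cell from top to bottom in the dye channel with GFP hidden, keeping only those with few or no such bodies. Erasing the bodies would leave me measuring a possibly disturbed cell. I will log rejections and mounting times.

6. I will capture single planes on both cameras simultaneously and threshold each color separately. Each score is that color's summed intensity within both masks divided by its summed intensity within its own.

Afterward I will plot scores and rejection rates against slide age. If scores drift, I will compare fresh and older mounts at equal times after labeling. I will also compare rejections across strains and untagged cells, and report bodies present immediately in just one strain as a possible phenotype.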